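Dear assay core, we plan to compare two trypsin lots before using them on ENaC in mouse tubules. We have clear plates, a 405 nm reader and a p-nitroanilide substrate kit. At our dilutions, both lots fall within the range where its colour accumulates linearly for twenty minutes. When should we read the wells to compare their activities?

Choosing a time after starting a reaction is delicate if the signal can rise and then disappear, since late readings undersell it. Your tubule currents do that, usually peaking 3–5 minutes into trypsin, and some also drift upward. Hence their need for amiloride cycling and a +3 to −1 minute ratio, less the mean mock ratio.

In these wells, however, the coloured product builds up steadily for twenty minutes. Within that linear range there is no peak to miss, and endpoint absorbance is proportional to activity. Start the lots together, read once at fifteen minutes, subtract the substrate blank and compare them directly.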